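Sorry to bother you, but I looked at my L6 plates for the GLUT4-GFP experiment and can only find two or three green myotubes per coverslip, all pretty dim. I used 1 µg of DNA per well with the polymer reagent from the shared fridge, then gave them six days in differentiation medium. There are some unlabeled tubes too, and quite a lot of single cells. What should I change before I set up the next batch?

I'd optimize the transfection first. Most likely few cells took up the plasmid, and expression then faded over six days. All those single cells suggest fusion could be better too.

- For delivery, use a fresh, in-date reagent on cells at about 70% confluence. Try 2, 3 and 4 µL per µg of DNA, with 0.5 µg per well in a 24-well plate, 1 µg in a 12-well or 2.5 µg in a 6-well. Make complexes without serum and change the medium after 4 to 6 hours.
- For fading, image on day 4 or 5 if myotubes have formed.
- For fusion, use low-passage cells that haven't overgrown, and switch to 2% serum near confluence.

Run a small pilot including plain GFP and untransfected wells, and look at 24 to 48 hours. Few green cells with either plasmid means poor delivery, while good plain GFP alone points to your construct or its weaker signal. A good start that dwindles suggests fading. If untransfected cells later fuse poorly, thaw a new vial, but if only transfected ones do, lower the dose.

GLUT4-GFP normally looks fairly dim and perinuclear, so try anti-GFP staining before discarding these coverslips. If numbers stay low, use lentivirus or a stable line such as L6-GLUT4myc.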